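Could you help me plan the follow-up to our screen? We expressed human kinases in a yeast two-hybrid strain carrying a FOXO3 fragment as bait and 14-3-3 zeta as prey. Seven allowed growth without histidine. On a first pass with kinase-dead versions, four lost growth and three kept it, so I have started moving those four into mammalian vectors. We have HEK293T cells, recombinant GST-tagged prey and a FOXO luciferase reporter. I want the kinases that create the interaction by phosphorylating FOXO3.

Clone the other three as well. Because 14-3-3 binds many kinases, a hit could both hold the partners together and phosphorylate FOXO3. If that bridge is enough to drive a sensitive reporter, inactivating the enzyme changes nothing on the plate, and you would discard a kinase you wanted.

1. Repeat the yeast assay with dead-kinase and empty-prey controls. Remove only hits that fail to repeat or grow without prey. Where the dead version works, write "activity not required in yeast; phosphorylation undetermined".
2. Test both forms of each kinase for co-immunoprecipitation with 14-3-3. Association makes bridging plausible but leaves phosphorylation open.
3. For every surviving hit, transfect FOXO3 with active kinase, dead kinase or empty vector, in replicate, and confirm comparable expression. Immunoprecipitate FOXO3 and divide its phosphoprotein stain signal by its total protein signal. You do not need to know the site.
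4. Incubate equivalent lysates with immobilized GST-14-3-3, and divide bound FOXO3 by input FOXO3.
5. Make your selection here. Advance a kinase if its active form lifts both ratios above both controls by more than replicate variation, regardless of its dead mutant's growth. Your four favorites must pass too. Call negatives "not detected", since the stain can miss one site on a heavily phosphorylated protein.
6. Titrate active and dead kinase in your luciferase assay. Begin with candidates that needed activity in yeast and do not bind 14-3-3, as they are simplest to interpret.

Evidence for this masking is limited, and bridging is an inference, so I cannot predict whether any of your three will pass. Steps 3 and 4 will tell you.

Overexpression only gives you candidates. You will need a non-phosphorylatable FOXO3 mutant to establish the site, purified proteins to show direct phosphorylation, and perturbation of the endogenous kinase to show physiological relevance.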